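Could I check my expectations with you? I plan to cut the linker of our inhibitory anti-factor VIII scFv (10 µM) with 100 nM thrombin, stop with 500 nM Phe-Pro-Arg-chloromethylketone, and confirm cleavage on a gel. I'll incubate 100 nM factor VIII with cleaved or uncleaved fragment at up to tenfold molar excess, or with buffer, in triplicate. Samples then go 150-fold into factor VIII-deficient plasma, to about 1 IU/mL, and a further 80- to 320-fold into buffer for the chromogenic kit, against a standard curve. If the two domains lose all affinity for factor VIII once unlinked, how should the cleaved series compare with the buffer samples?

Let's follow what travels with the cleaved fragment. At tenfold excess we have 1 µM fragment, a tenfold dilution of the digest, so factor VIII also meets 10 nM thrombin and up to 50 nM chloromethylketone. That much active thrombin would activate factor VIII, which would then decay and look inhibited. Even a small surviving fraction could matter. However, this inhibitor is irreversible and very fast, and we have a fivefold excess. With roughly 400 nM to spare, the thrombin half-life is under a second, so a few minutes with fresh inhibitor leaves effectively none.

Could the leftover inhibitor then block the kit's thrombin or factor Xa? We dilute 150-fold and then at least 80-fold, or 12,000-fold overall. That takes 50 nM down to about 4 pM at most, before allowing for its breakdown. We would need something approaching nanomolar levels to compete with the kit's enzymes, so we can dismiss this.

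That leaves incomplete cleavage. At the top dose, each 1% of surviving scFv supplies 10 nM inhibitor against 100 nM factor VIII. If it binds tightly and stays bound through dilution, that could cost up to about 10% of the activity. We therefore want the gel loaded heavily enough to reveal a percent or two, and a dilution of uncleaved fragment alongside will show that it can. An accessible thrombin site at this enzyme ratio should be easy to cut essentially to completion.

So, if the unlinked domains really lose all affinity, we expect the cleaved series to match the buffer samples within assay error at every ratio, corresponding to about 1 IU/mL in the plasma dilution, while the uncleaved series falls with dose. Substantial inhibition after complete cleavage would mean that the domains still bind, for example by pairing as a noncovalent Fv.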